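A mouse geneticist would naturally assume that doxycycline chow, which activates a lineage label during pregnancy, will also work during nursing. However, too few of the pups' cells become labelled, probably because milk carries too little drug, and the lineage's contribution is underestimated.

A fly geneticist might similarly trust a genetic driver named for the peptide sNPF to mark all neurons containing it. It seldom marks the relevant clock neurons, possibly because some gene regulation is missing. Both researchers have mistaken intended reach for actual reach.

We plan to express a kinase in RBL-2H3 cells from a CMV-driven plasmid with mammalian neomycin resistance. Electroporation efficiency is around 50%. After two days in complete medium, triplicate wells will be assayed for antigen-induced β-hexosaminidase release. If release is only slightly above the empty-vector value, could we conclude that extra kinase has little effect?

This inference also treats an incompletely reached group as uniform. Missed members add nothing to the effect being sought, so it appears too small.

| System | Tool | What is missed |
|---|---|---|
| Mouse | Maternal dosing | Many lineage cells |
| Fly | Driver | Most target clock neurons |
| RBL-2H3 | Electroporation | Half the secreting cells |

A 30% enhancement in expressing cells would read as roughly 15%, so the conclusion would be unsafe.

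The animal cases call for better delivery or another driver. In culture, the missed cells can be eliminated, and in this line it takes only a day: G418 can enrich transfectants to nearly 90% within a transient experiment.

Repeat with twice as many cells, adding 0.6 mg/ml G418 to all groups at 24 hours. Wash at 48 hours and assay equal viable numbers. Before accepting a negative, verify enrichment with an EGFP resistance plasmid and confirm that a selected Munc13-4 control enhances release.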